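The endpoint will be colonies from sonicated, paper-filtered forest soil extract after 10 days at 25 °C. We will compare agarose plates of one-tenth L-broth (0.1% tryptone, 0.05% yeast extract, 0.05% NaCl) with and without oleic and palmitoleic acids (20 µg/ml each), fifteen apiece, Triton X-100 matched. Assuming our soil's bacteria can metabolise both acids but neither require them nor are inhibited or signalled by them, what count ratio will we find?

I first ask what sets the count. Each colony comes from a cell or clump that can start growing and reach visible size within ten days. Both sets of plates receive the same extract, so sonication and filtering affect them equally. If the acids are neither required, inhibitory nor signals, their remaining role is as extra food.

Could that food lift otherwise invisible colonies over the detection threshold? The tryptone and yeast extract supply 1.5 mg/ml of organic material, and the two acids add 0.04 mg/ml, under 3% by mass. Even allowing for their greater energy content, I get only roughly 5 to 8% more fuel. One-tenth L-broth already supports readily visible colonies, and that increment would change their diameters by only a few percent. To alter the count substantially, a large share would have to sit just below visibility on day ten, which is unlikely given the wide range of colony sizes that soil produces.

I also consider Triton X-100, which can suppress sensitive soil bacteria. It may lower the absolute counts, but it is matched. The acids would have to change its effective toxicity appreciably to shift the ratio, and I have no good reason to expect that from this small addition.

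I therefore expect a ratio of supplemented to unsupplemented counts of about 1, perhaps with marginally larger colonies on the supplemented plates. With fifteen plates apiece and, say, 100 colonies per plate, ordinary counting and plating variation would put it roughly between 0.9 and 1.1.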